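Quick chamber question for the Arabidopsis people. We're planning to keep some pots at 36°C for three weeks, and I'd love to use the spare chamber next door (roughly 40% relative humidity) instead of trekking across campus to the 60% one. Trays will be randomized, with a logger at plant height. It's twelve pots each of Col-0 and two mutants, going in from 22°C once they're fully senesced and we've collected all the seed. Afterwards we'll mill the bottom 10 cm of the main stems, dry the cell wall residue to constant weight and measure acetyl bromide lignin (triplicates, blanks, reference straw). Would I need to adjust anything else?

At 36°C, going from 60% to 40% humidity raises the vapor pressure deficit from about 2.4 to 3.6 kPa. For growing Arabidopsis that would be a considerable extra water stress, and it could alter stem development and lignification differently in each genotype. Your plants, however, go in fully senesced with the seed already collected. Their stems will have finished laying down lignin at 22°C, and there will be no stomatal response or active wall synthesis for the drier air to influence. Seed yield and quality are out of the picture too.

What remains is the effect on dead straw. It will hold a little less water at 40%, which could bias a result expressed per unit of air-dried stem. You are drying the cell wall residue to constant weight, so that difference disappears before it reaches your calculation. Lignin itself is stable at 36°C over three weeks, and this modest humidity difference shouldn't change it measurably. Mold could consume wall polysaccharides and inflate the apparent lignin fraction, but it needs damp material, and the drier chamber makes that less likely. The stems may be a bit more brittle, which hardly matters when you're about to mill the bottom 10 cm.

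Uneven conditions within the chamber are covered by randomizing the trays, and the logger will record what they actually experienced. All three genotypes share the same conditions, with twelve pots each for biological replication, while the triplicates, blanks and reference straw take care of the usual variability in the acetyl bromide assay. Any genotype differences you find will reflect walls built during growth at 22°C, with the three warm weeks acting as dry storage after death.

Use the chamber next door and save yourself the walk. Nothing else needs adjusting.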